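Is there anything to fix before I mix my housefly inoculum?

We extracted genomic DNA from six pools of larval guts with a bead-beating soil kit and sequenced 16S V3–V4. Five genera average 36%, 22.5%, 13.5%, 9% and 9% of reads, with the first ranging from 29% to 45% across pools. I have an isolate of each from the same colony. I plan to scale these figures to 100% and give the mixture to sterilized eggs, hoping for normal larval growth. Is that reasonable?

Best answer: Yes, go ahead. Read shares are a risky recipe when they come from reverse-transcribed RNA. Ribosome content varies with taxon and growth state, so such a survey can overstate one member enough to make the mixture harmful. Your libraries came from genomic DNA, which is already the default for this job.

1. Divide each mean by the total of 90%. Your shares are 40%, 25%, 15%, 10% and 10%.
2. Compare the leader's new share with its surveyed range. You would add members if rescaling pushed it far above that range, but 40% sits comfortably inside it.
3. Plate the larvae's natural feeding substrate, and set the total dose from those counts.
4. Grow each isolate separately, and adjust them all to the same viable density in nutrient-free buffer. For each millilitre of mixture, combine 400, 250, 150, 100 and 100 microlitres.
5. Set up replicate dishes of sterilized eggs with your mixture, the natural community or sterile buffer. Compare larval survival and weight, counting each dish as one replicate. Hatching can look normal even with a harmful inoculum, so follow the larvae beyond it. Survival below the germ-free group would mean that the mixture does harm.
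6. Culture the survivors' guts to see what established. Starting proportions can persist, so if the larvae do poorly, try less of the leading strain before replacing any isolate.

Keep both controls in step 5. DNA still includes dead cells and reflects differences in 16S copy number. Support for recipes made this way is also narrow, with mixed results among labs, and those dishes will tell you whether it works in your houseflies. You need no further sequencing before you start.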